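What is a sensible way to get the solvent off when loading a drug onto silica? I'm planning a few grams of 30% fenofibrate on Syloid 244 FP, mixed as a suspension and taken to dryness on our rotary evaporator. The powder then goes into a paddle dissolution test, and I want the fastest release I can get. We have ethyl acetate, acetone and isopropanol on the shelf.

Most people would try 40 °C under vacuum and then swap solvents if release disappointed. With this formulation, that evaporation typically costs about 25 percentage points of release compared with atmospheric boiling, in all three solvents. Nobody has established why, but the way you evaporate matters more for initial release than the solvent does.

Choose ethyl acetate. Rotate at 50 rpm and 77 °C with the system vented to the atmosphere, allowing up to 30 minutes for all visible liquid to go. Only then apply vacuum, and dry below 10 mbar for 30 minutes.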